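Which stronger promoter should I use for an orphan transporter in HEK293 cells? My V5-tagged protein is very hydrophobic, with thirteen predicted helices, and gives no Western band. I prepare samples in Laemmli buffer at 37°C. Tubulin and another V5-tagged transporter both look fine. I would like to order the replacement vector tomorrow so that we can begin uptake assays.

Try a room-temperature sample before ordering. Even 37°C can erase a very hydrophobic protein's band, probably by aggregation, while tubulin and other transporters blot normally. Your promoter may already work.

Use a new pellet, as the loss may be irreversible. Treat it with DNase I, add an equal volume of room-temperature 2× Laemmli, and hold half at room temperature and half at 37°C for about 45 minutes. Compare equal loads against matching untagged controls, including a long exposure. This rescue is thinly documented, but troubleshoot the vector only if it fails.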